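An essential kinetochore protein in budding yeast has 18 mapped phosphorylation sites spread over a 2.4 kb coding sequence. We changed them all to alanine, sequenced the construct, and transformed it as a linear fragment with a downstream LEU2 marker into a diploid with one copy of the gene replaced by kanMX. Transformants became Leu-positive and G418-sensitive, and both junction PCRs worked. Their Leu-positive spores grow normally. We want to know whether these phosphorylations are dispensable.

Work out what a Leu-positive spore must contain by following its DNA.

The fragment starts with 18 substitutions. The deleted chromosome has no coding sequence to contribute, but its homolog does, and recombination or repair using that copy can restore wild-type codons. The product still has LEU2, lacks kanMX and gives both junction bands. Every check so far therefore passes for complete and partial alleles alike.

Next comes survival. If the complete allele is lethal, living marked spores will be those that lost critical substitutions or were otherwise rescued. Normal growth can thus arise whether or not the sites matter. The mechanism and frequency of loss are unsettled, so the final genotype has to be read directly.

1. Amplify and sequence the whole gene from genomic DNA of haploids from several independent transformants. This is the decisive step. Score all 18 sites, especially those near fragment ends or far from LEU2. Mixed peaks suggest an extra wild-type copy.
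2. Check tetrads for four viable spores and 2:2 marker segregation. If marked spores die, sequence the integrated allele in their parent, which may be the complete mutant.
3. Name strains by the substitutions present. Reverted sites are untested, and reversion does not show that they are important.
4. If sites keep reverting, put the complete allele with its native promoter on a centromeric plasmid, which needs no integration. Transform the heterozygous diploid, sporulate, recover haploids with both deletion and plasmid, and sequence again. Copy number varies, so compare with wild type on the same vector.
5. On immunoblots, calculate (shifted/total signal in mutant) divided by (shifted/total signal in wild type) on the same gel, using at least three independent samples. This is only a proxy for phosphorylation, and some shift may persist.
6. Examine mitotic timing, localization and backgrounds lacking parallel pathways for subtle defects.

Normal growth then shows that phosphorylation at the confirmed sites is unnecessary under the conditions tested. Unmapped sites may still matter.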